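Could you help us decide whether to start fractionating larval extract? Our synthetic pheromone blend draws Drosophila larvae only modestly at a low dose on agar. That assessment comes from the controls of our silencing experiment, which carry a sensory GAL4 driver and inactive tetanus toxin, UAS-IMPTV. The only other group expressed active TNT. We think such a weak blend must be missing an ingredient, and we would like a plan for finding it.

First find out whether the blend is really weak. Even inactive toxin sometimes blunts attraction, so your controls may be partly impaired.

1. Cross UAS-TNT to the driver's empty landing site to obtain non-expressing larvae in a matched background.
2. Test them beside both toxin groups at your current dose, with plates as replicates.
3. Estimate all three pairwise differences with Tukey confidence intervals.

Judge the blend by the non-expressing larvae. If they respond strongly and IMPTV falls in the middle, your modest scores give no reason to hunt for another ingredient.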